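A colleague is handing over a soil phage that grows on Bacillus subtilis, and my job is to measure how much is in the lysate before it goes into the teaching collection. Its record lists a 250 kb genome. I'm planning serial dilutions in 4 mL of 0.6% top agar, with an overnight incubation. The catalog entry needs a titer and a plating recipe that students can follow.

At 250 kb, this is a jumbo phage, which makes me look twice at the gel. Phages diffuse more slowly through a concentrated overlay, and their plaques grow less. Even T5-like coliphages, with genomes near 110 kb, lose half to three quarters of their count in thick layers of conventional agar compared with 0.3%. My 0.6% plates could understate this lysate as well.

I'll start from 0.3% agar. For those coliphages, agarose at the same percentage means plaques half the width at best and roughly a third fewer to count. For a jumbo, however, very dilute agarose, around 0.15%, might help.

That makes five overlays to pour: agar at 0.6%, 0.3% and 0.2%, and agarose at 0.3% and 0.15%. Each gets triplicate plates from the same dilution tubes, with one Bacillus culture, 4 mL per plate and the same incubation. I'll let the weakest gels set longer, then see where the counts peak and flatten.

The catalog gets 0.3% agar and its titer unless these plates make the case for another recipe.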